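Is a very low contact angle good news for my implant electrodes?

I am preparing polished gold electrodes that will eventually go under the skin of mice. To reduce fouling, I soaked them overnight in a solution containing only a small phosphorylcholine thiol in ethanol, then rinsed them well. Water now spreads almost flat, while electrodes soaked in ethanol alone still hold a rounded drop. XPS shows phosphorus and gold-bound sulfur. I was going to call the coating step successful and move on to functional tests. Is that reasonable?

Yes, that is the normal reading of those measurements.

There is a case where excellent wetting should worry you. If a zwitterionic polymer is grown from a hydrogel with nothing to limit chain length, the layer can become micrometres thick and rough, and it may cause more fibrosis than the bare gel. People avoid that by adding sacrificial initiator to keep the chains short.

Your bath contained only a small thiol and solvent, so there was no polymerization to run away. The thiol binds to gold as a layer about one molecule thick, which follows the polished surface underneath. A low angle is what exposed phosphorylcholine groups should give, and your phosphorus and bound sulfur signals independently support attachment. You have no reason to change the preparation.

Carry on with your usual tests of impedance, protein fouling and stability after sterilization and soaking. When you reach the mice, include uncoated electrodes and measure the capsules directly, as you would for any new implant surface.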